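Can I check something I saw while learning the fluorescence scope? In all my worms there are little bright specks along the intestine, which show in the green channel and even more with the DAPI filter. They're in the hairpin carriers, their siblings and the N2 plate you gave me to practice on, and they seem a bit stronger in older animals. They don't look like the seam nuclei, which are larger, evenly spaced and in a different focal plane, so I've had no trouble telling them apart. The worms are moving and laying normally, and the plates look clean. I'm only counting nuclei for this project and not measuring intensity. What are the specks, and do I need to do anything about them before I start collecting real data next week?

Those are gut granules, and they're completely normal. They are lysosome-related organelles in the intestinal cells, and their contents fluoresce naturally, most brightly under the DAPI filter but also in green. Gut autofluorescence tends to increase with age, and seeing it in N2 tells you it has nothing to do with the hairpin or reporter.

You don't need to do anything about them. They can matter when measuring intensity, but you're counting nuclei and can already tell the two apart. If you're ever unsure of a spot, flip briefly to the DAPI filter, where a granule will be bright and a GFP nucleus will be faint or invisible.

Go ahead next week as planned. Score animals at the same stage and count the side nearest the objective, where the gut won't be in the way. By late L4, a wild-type animal normally has 16 seam nuclei per side.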